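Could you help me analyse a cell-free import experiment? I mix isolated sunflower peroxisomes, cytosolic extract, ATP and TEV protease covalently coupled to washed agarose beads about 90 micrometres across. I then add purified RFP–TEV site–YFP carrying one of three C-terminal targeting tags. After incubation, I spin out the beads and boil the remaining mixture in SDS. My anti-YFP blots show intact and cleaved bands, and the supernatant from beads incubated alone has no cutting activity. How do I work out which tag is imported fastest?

You can rank the tags from your blots. The concern with a race like this is that peroxisomes import folded proteins together with binding partners. A soluble protease can probably enter on its substrate and continue cutting, which erases differences in intact reporter and makes it necessary to image where RFP ends up. Your protease is fixed to beads far larger than a peroxisome, and no activity is leaching off. It cannot follow the reporter inside.

1. Give every reaction the same amounts of peroxisomes, extract, reporter and beads. Keep the beads gently suspended, since settling changes how quickly the reporter meets protease.
2. Run each tag without beads to confirm that the extract and organelles do not cut it themselves.
3. Run an untagged reporter with beads, and incubate long enough for it to be almost completely cut. Otherwise, intact protein still outside the organelles will be counted as imported.
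4. Include a reaction with mild detergent for each tag. Protection should disappear when the membranes are dissolved, showing that it depends on enclosure.
5. Try several bead amounts, and choose one that passes these controls while leaving both bands measurable. If every tag is mostly protected, use more beads to make the race harder.
6. Remove the beads and denature all samples on the same schedule. Handle the organelles gently, because broken ones expose their contents.
7. Subtract background from unsaturated bands and calculate intact/(intact + cleaved) for each lane. Both species contain YFP, so your antibody detects both outcomes.
8. Repeat with independent organelle preparations, comparing the tags within each preparation because import competence varies.

The tag with the consistently highest intact fraction is imported fastest under these conditions. If two tags remain indistinguishable across usable bead amounts, report them as similar within the precision of your assay.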